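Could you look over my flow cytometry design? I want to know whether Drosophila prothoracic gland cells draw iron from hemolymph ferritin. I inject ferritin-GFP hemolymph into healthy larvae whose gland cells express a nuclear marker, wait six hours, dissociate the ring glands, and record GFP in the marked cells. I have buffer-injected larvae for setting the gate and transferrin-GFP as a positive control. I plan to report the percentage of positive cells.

A cytometer also counts tags. Ferritin carries roughly a thousandfold fewer per iron atom than your transferrin control, and GFP may impede binding, so an empty gate would be inconclusive.

Measure rescue instead. Culture AGBE-knockdown glands, which lack usable iron but traffic normally, for 24–48 hours with hemolymph from untagged, iron-fed or iron-chelated donors. Look for red precursor fluorescence and Alas transcript to drop below medium-only levels. Ferritin is implicated, though indirectly, if only iron-fed hemolymph works, validated donor transferrin-1 knockdown leaves rescue intact, and ferric ammonium citrate cannot substitute.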